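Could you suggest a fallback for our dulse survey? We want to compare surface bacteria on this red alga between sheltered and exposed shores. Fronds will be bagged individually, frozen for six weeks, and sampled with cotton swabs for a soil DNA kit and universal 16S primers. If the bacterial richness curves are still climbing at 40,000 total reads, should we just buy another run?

Before paying, think about where the cotton goes. It drags across cells that contain their own version of your marker gene. When sampling breaks into such a host, the sequencer cannot favour the copies you care about, and a second run buys the same mixture again.

Dulse chloroplasts will amplify with your primers, and swabbing probably spills them into the sample. Your 40,000 reads could therefore amount to a shallow bacterial survey, missing the uncommon taxa that distinguish the shores.

Count the chloroplast reads, and if they dominate, try washing spare fronds in triplicate. Freezing does not rule out the benefit. Give 1.5–5 g of tissue two hours of shaking at 25 °C in sterile phosphate-buffered saline plus 1% detergent–enzyme biofilm remover. Keep the supernatant from a 15-minute spin at 300 × g, and collect its bacteria at 10,000 × g for 10 minutes. Extract with bead-free GeneJET, as bead-beating soil kits tend to give more chloroplast reads.

Washed red algae can still give around 40% chloroplast. At that level, order about 67,000 total reads to obtain 40,000 bacterial ones.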